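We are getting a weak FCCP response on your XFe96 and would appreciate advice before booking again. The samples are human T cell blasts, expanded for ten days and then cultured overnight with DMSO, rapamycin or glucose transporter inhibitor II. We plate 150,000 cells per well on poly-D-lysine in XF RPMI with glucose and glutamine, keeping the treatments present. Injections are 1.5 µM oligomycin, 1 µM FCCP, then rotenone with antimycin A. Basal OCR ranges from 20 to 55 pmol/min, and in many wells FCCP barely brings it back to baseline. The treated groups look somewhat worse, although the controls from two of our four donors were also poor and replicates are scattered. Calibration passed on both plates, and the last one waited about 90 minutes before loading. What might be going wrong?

The likeliest problem is a suboptimal FCCP dose, compounded by low signal, since your controls are affected too. Titrate 0.5 to 3 µM final from a fresh aliquot, and add 1 mM pyruvate alongside 10 mM glucose and 2 mM glutamine to support maximal respiration.

Sparse or detached cells would explain the scatter, and 20 pmol/min is near the instrument's practical floor. Try 200,000 to 300,000 viable cells per well, spin at 200 g for one minute without the brake, and inspect the monolayer before and after the run. The 90-minute wait may have contributed, so aim for 45 to 60 minutes at 37°C without CO2.

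Day-ten blasts may also be winding down, depending on the donor. Check for about 90% viability, maintain IL-2 overnight, and try days six to eight if needed. Finally, oligomycin can blunt the subsequent FCCP response, especially when your treatments limit glycolytic compensation.

We suggest booking one optimization plate with DMSO controls from a good and a poor donor, testing two densities and the FCCP series with and without oligomycin. If only the poor donor still fails, suspect the culture. If both fail, try BAM15 at around 2.5 µM, which usually uncouples T cells more steadily. Once the controls reliably exceed baseline, confirm the dose on treated cells before comparing groups.

If the glucose transporter inhibitor II group stays low, the drug may be suppressing respiration off target, though this may not happen in every setup. Check by injecting your dose alongside DMSO controls in glucose-free medium with glutamine, where an OCR drop cannot reflect blocked glucose uptake.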